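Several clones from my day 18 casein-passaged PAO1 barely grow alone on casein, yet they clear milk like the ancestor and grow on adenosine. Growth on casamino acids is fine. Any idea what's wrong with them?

My best bet is rpoS mutations. RpoS switches on the secreted aminopeptidase PaAP, needed for growth on casein, so mutants struggle alone but can cheat on producers. Your plates miss this because halos mainly report LasB, and adenosine reports LasR.

Patch them beside the ancestor on ammonium-free M9 agar with 0.5% sodium pyruvate and 0.5% N-acetyl-L-glutamate as sole nitrogen source. Little or no growth after 24 hours at 37°C suggests RpoS loss. Confirm by sequencing rpoS.

Otherwise, Rhl, PQS or partial lasR defects could give too little protease, too late. Less likely, they use peptides poorly. Inoculate washed cells at OD600 0.02, alongside the ancestor, into casein alone, casein with 0.05% casamino acids, and casein predigested with filtered ancestral supernatant. Include a supplement-only control.

Rescue by the supplement suggests a startup problem, which a larger inoculum may fix. Rescue only by predigestion suggests insufficient protease, while failure in both points to peptide use.

If it stays unclear, sequence two or three genomes. Freeze them now, since they could be cheaters your screen misses.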